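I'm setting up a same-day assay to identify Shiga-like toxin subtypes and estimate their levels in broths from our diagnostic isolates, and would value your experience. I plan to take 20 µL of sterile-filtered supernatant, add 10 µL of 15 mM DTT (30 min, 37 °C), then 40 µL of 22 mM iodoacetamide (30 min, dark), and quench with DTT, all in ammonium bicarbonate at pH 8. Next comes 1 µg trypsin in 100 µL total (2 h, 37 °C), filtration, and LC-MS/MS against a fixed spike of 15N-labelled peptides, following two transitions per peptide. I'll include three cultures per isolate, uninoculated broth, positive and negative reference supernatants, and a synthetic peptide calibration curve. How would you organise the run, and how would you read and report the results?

I'd run it as planned, calling subtypes from their distinguishing peptides and estimating levels from light/heavy ratios. Start with a solvent blank and the calibration curve from low to high, then another blank, uninoculated broth and the negative reference. Follow with the cultures in random order, separated by blanks, and put the positive reference and a middle calibrator at both ends.

Accept a peptide when both transitions co-elute with its heavy standard, their ratio matches within roughly 20 to 30%, and the negatives are clean. Shared peptides establish type 1 or 2, while a subtype needs a unique peptide or combination. Convert to concentration, allowing for the fivefold dilution and any added spike volume, and report the mean and spread of the three cultures as peptide-equivalent subunit concentration. Divide B-subunit values by five if you want holotoxin equivalents. Report weak signals as detected below the quantification limit, and absent ones as not detected under those culture conditions.

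My one hesitation would be whether such short incubations leave much toxin undigested, since peptide standards wouldn't correct for that. But you have 5 mM DTT during reduction, followed by 880 nmol of iodoacetamide against 300 nmol of DTT thiols, and thirty minutes each is ordinary for that chemistry. As for trypsin, overnight digests typically use about one part to fifty of protein. Your 20 µL of cell-free broth probably holds at most a few micrograms of intact protein, with the medium's nutrients already largely hydrolysed, so 1 µg is a generous dose. Opening and capping the B subunit's disulfide also destabilises it and helps cleavage.

Two hours is therefore reasonable. A modest shortfall would not change which subtype sequences you identify, and would be broadly shared among cultures of the same subtype. For identification and estimated levels, I'd keep the same-day schedule.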